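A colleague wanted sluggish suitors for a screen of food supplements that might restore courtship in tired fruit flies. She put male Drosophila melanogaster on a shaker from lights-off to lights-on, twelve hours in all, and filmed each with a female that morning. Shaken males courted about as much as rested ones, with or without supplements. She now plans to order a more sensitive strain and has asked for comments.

Change the schedule before changing the strain. With lights on at ZT0 and off at ZT12, shaking from ZT12 to ZT0 leaves morning courtship roughly intact, so her supplements had little to rescue. The same twelve hours moved to ZT16-ZT4 reduce courtship, and sixteen hours impair it severely.

She should shake from ZT12 to ZT4 for 15 seconds per minute, wait about 30 minutes, and film for 10 minutes alongside undisturbed males.

She also needs to know what a supplement would be rescuing. A group shaken from ZT20 to ZT4 for 30 seconds per minute receives the same four hours of motion and finishes at the same moment, but loses less sleep. If these males court much more, prolonged sleep loss is implicated. If both groups court poorly, mechanical stress remains a possible cause. Parallel flies should confirm rebound sleep after the long schedule, and the videos should show that deprived males still walk.

These schedules rest on narrow evidence, so she should pilot them with her strain and chambers before screening.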